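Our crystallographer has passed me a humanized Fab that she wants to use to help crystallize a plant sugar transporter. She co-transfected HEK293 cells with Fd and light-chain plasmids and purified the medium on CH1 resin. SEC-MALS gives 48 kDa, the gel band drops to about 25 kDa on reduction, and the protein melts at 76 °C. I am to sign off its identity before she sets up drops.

What else could give these results? Two Fd (VH-CH1) chains linked to each other could. BiP normally retains unpaired heavy chains, but some humanized ones self-pair and are secreted even when light chain is present. That dimer would match Fab in all four assays, so their agreement cannot tell me which predominates. This happens in CHO cells. I know of no established rate for HEK293, so I will measure it.

First I need non-reduced intact LC-MS. I will calculate Fd–light, Fd–Fd and light–light masses, subtract 2 Da per disulfide, allow for modifications, and search for all three. Merely finding both chains after reduction would leave a mixture possible.

I will also transfect Fd alone and purify it identically. Plenty of clean dimer would show susceptibility and give me a standard, without telling me how much is in her tube.

If her batch contains Fd–Fd, I will remake it with more light-chain plasmid and recheck mass and transporter binding. Today's label reads "consistent with Fab, Fd homodimer or a mixture."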